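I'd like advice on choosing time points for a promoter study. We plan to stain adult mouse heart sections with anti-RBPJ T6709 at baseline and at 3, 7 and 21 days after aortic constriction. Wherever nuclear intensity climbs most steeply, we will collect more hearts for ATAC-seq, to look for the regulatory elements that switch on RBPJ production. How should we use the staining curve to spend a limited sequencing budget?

Staining intensity reflects what an antibody can detect, which need not be all of the protein. With T6709, mouse heart goes from almost blank at rest to strongly stained under pressure overload, whereas a total-RBPJ antibody stains well from the outset and changes little. The clone might be picking out the Notch-activated complex. Your curve could therefore send you searching for the switch behind an induction that never occurred.

Laboratories have had differing results here, so begin with your own baseline hearts. Put T6709 and Cell Signaling's rabbit monoclonal against total RBPJ on adjacent sections, and include a slide without primary and, ideally, knockout tissue. Specific rabbit staining beside a blank T6709 section tells you that RBPJ is already there.

Next, stain the whole time course and matched shams with the total-RBPJ antibody in one batch. Image at fixed, unsaturated settings and summarize nuclear intensity per animal.

Commit the sequencing budget to an interval only if total RBPJ rises over the shams. If it stays level, shelve the search for an on-switch.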